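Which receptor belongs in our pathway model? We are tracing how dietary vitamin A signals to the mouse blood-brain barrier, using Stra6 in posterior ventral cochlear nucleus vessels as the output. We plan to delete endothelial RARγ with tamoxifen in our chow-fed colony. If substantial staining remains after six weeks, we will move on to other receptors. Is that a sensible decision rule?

That rule would discard a receptor these vessels need for most early Stra6 induction, because deletion on chow only moderately reduces staining. Delete before supplying the vitamin. Rear mice without vitamin A from embryonic day 14, give tamoxifen at four weeks, and feed 14,000 IU/kg from week five until collection at week six. Compare knockouts with Cre-negative littermates, subtracting a still-depleted baseline for each genotype. Stra6 comes back in controls and scarcely appears in knockouts. Use that comparison to place RARγ in the early response arm of your model.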